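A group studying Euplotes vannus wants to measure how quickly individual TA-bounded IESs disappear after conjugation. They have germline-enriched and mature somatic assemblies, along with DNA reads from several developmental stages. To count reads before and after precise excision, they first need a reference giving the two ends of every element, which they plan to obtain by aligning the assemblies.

Start by counting bases. Each excision removes an element's interior and one TA. Suppose two elements remove a and b bases, and k bases lie between their two surviving TAs. The germline then exceeds the soma by a + b.

When k is tiny, the aligner cannot hold the gaps apart and reports one insertion. Yet a deletion joining its outermost TAs removes a + b + k + 2 bases. That excess makes an exact-match filter reject the locus, leaving both elements out of the time course.

Those surviving bases also reveal where to divide it. Gather rejected insertions and reassemble uncalled sites where read alignments frequently end. Starting at k = 1, take the somatic stretch of k + 4 bases, including both TAs, and find it inside the germline segment. Enter two elements if both are TA-bounded, neither falls below this species' smallest confident IES, and removing a + b bases recreates the somatic sequence exactly.

The rule's accuracy is unmeasured, so confirm the spacer and outer junctions in germline reads before scoring excision.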